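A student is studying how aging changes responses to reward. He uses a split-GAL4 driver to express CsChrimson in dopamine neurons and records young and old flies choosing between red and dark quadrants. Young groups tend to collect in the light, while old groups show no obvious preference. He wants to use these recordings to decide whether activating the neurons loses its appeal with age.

A preference score combines the response to neuronal activation with the response to light itself. Effector-carrying empty split-GAL4 flies can reliably approach red light, even where empty conventional GAL4 flies are indifferent.

**1. Does a score of zero show that activation does nothing in old flies?**

No. If matched old controls were to score +0.15, zero would represent an effect of −0.15, in the direction of avoidance. Recording more experimental groups would leave that error untouched.

**2. What should he run?**

He should cross the stock carrying both empty hemidrivers to the same effector stock, then interleave controls and experimental groups at each age with identical rearing, retinal and illumination. Evidence for the attraction is narrow, so he cannot assume its size or that it stays constant with age.

**3. What should he calculate?**

Each group gives PI = (lit − dark) / total. At each age, he takes ΔPI = mean experimental PI − mean control PI. The difference between the two ΔPI values, with its confidence interval, addresses his question about aging.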